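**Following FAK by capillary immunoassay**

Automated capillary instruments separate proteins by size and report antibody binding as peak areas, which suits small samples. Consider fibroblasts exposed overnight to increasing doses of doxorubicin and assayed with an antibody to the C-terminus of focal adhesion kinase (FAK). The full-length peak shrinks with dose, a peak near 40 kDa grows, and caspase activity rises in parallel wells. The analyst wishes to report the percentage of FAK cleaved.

Before calculating a percentage, run treated cells that cannot make full-length FAK but retain the gene's internal transcription unit. An upstream exon disruption is suitable, provided you verify the allele. Include untreated and wild-type controls. If the small peak still rises, it is being made without the parent.

This control matters because genotoxic stress can activate an internal promoter for FAK-related non-kinase (FRNK) while FAK is independently lost. FRNK has the size and epitopes expected of a C-terminal fragment, so a capillary distinguishes them no more reliably than a blot does. Dividing the small peak by the sum of both would then count synthesis as breakdown. Neither dose dependence nor caspase activity resolves the ambiguity.

Support the result with a confirmed QVD-OPh caspase block and RT-PCR. With FRNK induction, the peak persists, the unique first exon rises, a FAK-only region stays level, and a shared region increases.

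Only some cell lines induce FRNK, and true cleavage also occurs. Until you have tested your line, report the two peak areas separately.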